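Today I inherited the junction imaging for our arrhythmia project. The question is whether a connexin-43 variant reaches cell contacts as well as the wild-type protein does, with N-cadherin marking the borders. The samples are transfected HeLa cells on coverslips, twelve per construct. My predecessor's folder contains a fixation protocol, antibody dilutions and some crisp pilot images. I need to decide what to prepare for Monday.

The folder specifies glyoxal with acetic acid and ethanol. I would drop those additives for mouse heart sections, where acid can flatten the staining of these same junction proteins. My samples are cultured cells, though, and the acidified recipe works well for those, as the pilot images bear out. I'll make it as written, fix both constructs together for the same time, and include a coverslip without primary antibody. Then I'll image at identical settings and compare the fraction of connexin-43 at cell contacts.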